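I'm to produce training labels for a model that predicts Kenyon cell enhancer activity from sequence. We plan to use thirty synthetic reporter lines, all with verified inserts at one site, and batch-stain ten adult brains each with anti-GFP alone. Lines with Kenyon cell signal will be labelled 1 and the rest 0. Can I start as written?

Each zero is meant to describe a sequence, but it also assumes that the place where the sequence acts still exists. When that goes unchecked, losing the place gets recorded as losing the function.

If a line's Kenyon cells are absent or altered, I could teach the model that a working enhancer is dead. Uniform insertions and positive lines in the same batch wouldn't warn me.

So I'll change the protocol first. Every line gets a Dachshund co-stain, scored through the full depth of the anatomically identified clusters against a positive control. A zero will require normal Dachshund with no GFP. Lines missing both will be reported as inconclusive, since marker loss doesn't tell me what the enhancer can do. I'll withhold those from training, but still count them among the thirty when I quote a success rate.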